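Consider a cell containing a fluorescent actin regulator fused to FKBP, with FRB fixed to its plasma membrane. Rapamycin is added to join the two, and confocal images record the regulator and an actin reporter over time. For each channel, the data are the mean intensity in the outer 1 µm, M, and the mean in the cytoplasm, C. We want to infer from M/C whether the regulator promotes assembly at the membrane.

Any actin response depends on both the regulator's activity and the amount delivered. Suppose a fraction f of uncaptured molecules is free, the rest being bound to actin. With rapid exchange, excess anchor and a capture rate constant k, delivery takes roughly 1/(kf). A small f makes delivery slow, so an active regulator can leave actin's M/C unchanged. Exchange also permits photobleaching recovery, so apparent mobility does not guarantee delivery.

Free FKBP represents f near one. If it relocates and the fusion does not, we should raise f, since prolonged waiting is toxic. We therefore remove binding sites with 500 nM latrunculin A while capturing with 1 µM rapamycin, until actin nodes and membrane enrichment appear at about 15–20 minutes.

Measuring assembly then requires restoring polymerization while preserving capture. Hence we make three quick, warm washes containing 1 µM rapamycin and image immediately. Regrowth happens regardless, so we need a rapamycin-free control. Falling C also raises M/C, so we inspect M itself.

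The readout describes recovery, and the doses, established for just one formin, need checking in a pilot.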